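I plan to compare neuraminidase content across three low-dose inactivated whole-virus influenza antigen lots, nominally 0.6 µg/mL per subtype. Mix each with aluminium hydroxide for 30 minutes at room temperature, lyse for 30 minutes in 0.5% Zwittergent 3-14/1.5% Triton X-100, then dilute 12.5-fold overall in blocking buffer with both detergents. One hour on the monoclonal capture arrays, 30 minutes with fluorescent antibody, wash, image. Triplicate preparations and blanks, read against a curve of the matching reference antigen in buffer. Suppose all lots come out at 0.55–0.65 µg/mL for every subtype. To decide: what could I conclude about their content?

Let's start with what lights up a spot: neuraminidase has to be held by the capture monoclonal and also bind the fluorescent antibody. After dilution we have about 48 ng/mL per subtype, a plausible level for a fluorescent sandwich assay, provided it lies within our curve. With no neuraminidase, we would expect blank-level spots.

Now we add the aluminium hydroxide, which the standards lack. It adsorbs proteins, and detergent doesn't necessarily release them, so it could hide antigen. However, contact is brief, and lysis followed by dilution into blocker favours recovery. More tellingly, sequestration or blocked binding would push our readings down. If we lost half, every lot would have to contain about twice its nominal amount, in every subtype, to land where it did. That is an unlikely coincidence.

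Could particles instead supply false signal by trapping fluorescent antibody? We would expect speckles or general background, also visible in adjuvant-containing blanks. To explain our result, that signal would have to survive washing and mimic 0.6 µg/mL on several different calibration curves. That is also unlikely.

So we can conclude that all three lots contain approximately their nominal 0.6 µg/mL of each neuraminidase, measured as antibody-reactive protein against the matching reference, with no sign of substantial adjuvant interference under these conditions. The spread is about 8% either side of nominal, so we should call the lots comparable and not rank them. This describes freshly mixed material, and doesn't by itself establish immunogenicity or recovery after long storage on adjuvant.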